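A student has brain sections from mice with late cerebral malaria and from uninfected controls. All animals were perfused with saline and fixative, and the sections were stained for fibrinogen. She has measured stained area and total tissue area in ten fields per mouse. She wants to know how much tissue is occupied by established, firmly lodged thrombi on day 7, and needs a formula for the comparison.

Start with what produces the stain. Before collection, vessels contain soluble fibrinogen, S, mobile or loosely attached coagula, M, and lodged deposits, L. With nonspecific background B, the available signal is roughly S + M + L + B.

Flushing removes most of S and probably much of M, leaving approximately L + B. This matters when dating the first coagulation, because M can rise while L is still negligible. Sections would then look normal after clotting had begun, and a readout without perfusion would be needed.

Here, however, the quantity requested is L itself. Established thrombi withstand the flush, and removing plasma makes them easier to measure. Her usual preparation is appropriate.

Apply one staining threshold throughout. For each mouse, calculate:

F = 100 × (summed stained area) / (summed tissue area).

Identically perfused controls estimate background plus any normal deposition, so the excess coverage, in percentage points, is:

D = mean F in infected mice − mean F in controls.

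Fields from one brain are not independent, so calculate the confidence interval using mice as replicates. Report D as excess stable deposition on day 7.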